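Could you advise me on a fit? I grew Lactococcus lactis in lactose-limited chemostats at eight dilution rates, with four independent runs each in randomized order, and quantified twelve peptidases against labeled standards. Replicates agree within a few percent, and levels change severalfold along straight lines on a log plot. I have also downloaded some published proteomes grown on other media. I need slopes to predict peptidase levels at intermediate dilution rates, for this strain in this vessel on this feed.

Fit your own data. Combining slopes across studies matters when you want a gene's general growth response, because one study's noise and choice of conditions can change even its sign. Your predictions concern exactly the conditions you measured, and the changes far exceed the replicate scatter. Adding other media would mix in regulation irrelevant to your vessel. For each peptidase, regress ln(abundance) on dilution rate, inspect the residuals, and report the slope with its standard error. Then interpolate with prediction intervals, staying within the tested range.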